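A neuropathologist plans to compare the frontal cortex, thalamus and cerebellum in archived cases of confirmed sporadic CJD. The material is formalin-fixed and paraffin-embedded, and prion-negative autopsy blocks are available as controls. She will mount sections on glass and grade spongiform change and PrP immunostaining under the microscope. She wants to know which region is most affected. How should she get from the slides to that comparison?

The procedure follows from how the signal is made. When dewaxed human brain is homogenized for RT-QuIC, seeds are amplified and each well reports a fluorescence curve. In at least one such assay, some negative brains react at 10⁻² to 10⁻³ tissue. A curve does not reveal what started it, so that work calls for separate new blades to deface and sample each block, followed by a dilution chosen against dozens of matched negatives.

Here the tissue stays on glass. A vacuole is a structure in the section, and immunostaining marks PrP where it lies. There is no recombinant substrate to aggregate and no homogenate dilution to choose. The usual histological procedure therefore applies.

1. Appearance depends on preparation, so cut sections at one thickness and match their processing, including formic acid treatment.
2. Vacuoles and deposits are different measurements, so stain one section with haematoxylin and eosin and an adjacent one with the laboratory's validated PrP protocol.
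3. Staining varies between runs, so include a known positive and a negative brain in each. Accept the run when both look as expected.
4. Processing can also leave holes, so distinguish true vacuoles in the neuropil from shrinkage spaces around cells and vessels.
5. Lesions are patchy, so examine several fields per region on coded slides. Grade each feature as absent, mild, moderate or severe, and record the deposit pattern.
6. Patients differ in overall severity, so rank the regions within each patient before summarizing across cases.

Each grade then rests on lesions seen in their anatomical position, and a homogenate titration would add nothing to it. She should stain and score the sections in the ordinary way and compare the regions from those grades.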